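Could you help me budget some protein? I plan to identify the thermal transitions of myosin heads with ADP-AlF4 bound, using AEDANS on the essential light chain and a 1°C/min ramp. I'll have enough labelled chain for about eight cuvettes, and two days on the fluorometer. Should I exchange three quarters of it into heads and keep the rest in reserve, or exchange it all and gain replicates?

Your label sits on something that can end the experiment either attached or loose. A loose subunit makes its own environment for a probe, and you can't tell in advance whether that will be more or less watery. With only assembled heads, you would probably see a blue step and call it burial in denatured protein, and replicates would just make the mistaken assignment look precise.

In fact, this chain can emit near 486 nm alone and 491 nm on the head, so that step is most likely its release during regulatory-domain melting.

Keep the quarter back, because the direction needs confirming for your labelling site. Scan it beside the unheated heads in the same buffer, with 365 nm excitation. Then heat it alone on your usual ramp, following I450/I535. If it starts bluer than the heads and stays flat, report their step as probable dissociation.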